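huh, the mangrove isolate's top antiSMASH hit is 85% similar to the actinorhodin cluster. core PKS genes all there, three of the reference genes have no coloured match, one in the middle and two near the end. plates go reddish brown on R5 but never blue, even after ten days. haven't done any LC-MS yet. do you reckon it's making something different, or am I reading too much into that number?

It could be, but that number can't tell you. The 85% is the share of reference genes with a hit, and related benzoisochromanequinone clusters share much of their machinery. My bet is an actinorhodin relative or shunt products.

Check which three genes are unmatched, then tblastn them against the whole assembly, since they may just be unannotated. If one turns up and you uploaded a Prokka file, rerun antiSMASH on the FASTA, since Prokka by default drops genes that overlap predicted RNAs. Losing a tailoring or dimerisation enzyme could give brown pigments, while a missing regulator could leave the cluster silent and the colour unrelated.

The quickest test is ammonia fumes or a drop of 1 M KOH on a spare plate. Actinorhodin is red in acid and blue in alkali, though some relatives shift too. Then run LC-MS with UV-visible detection on an acidified ethyl acetate extract, ideally alongside Streptomyces coelicolor M145.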